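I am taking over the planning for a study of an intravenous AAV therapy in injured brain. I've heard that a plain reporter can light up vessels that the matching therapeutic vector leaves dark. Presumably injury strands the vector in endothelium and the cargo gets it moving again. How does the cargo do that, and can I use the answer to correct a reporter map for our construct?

I am treating a hypothesis as settled. The effect itself is solid: in mice dosed intravenously with PHP.eB just after stroke, the day 7 endothelial share of labeled cells is about half for GFP and about 1% for NeuroD1-GFP. NeuroD1-GFP also gives less vascular GFP when expression is confined to endothelium in uninjured animals, so neither a smaller lesion nor neuronal expression is required.

None of that demonstrates restored crossing. Altered endothelial gene expression could let vector through, but a cassette that makes less GFP could leave vessels just as dark. Indeed, in that endothelium-restricted setting, cargo RNA is present despite the reduced GFP. I have no basis for a correction factor, least of all for another cargo.

I can measure the labeling directly, though. I'll give the reporter and our construct to about three injured animals each, at our planned dose, route and time, alongside healthy reporter animals. On day 7 I'll score GFP against CD31, NeuN and cargo in matched lesion regions, and design the study around our construct's own map.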